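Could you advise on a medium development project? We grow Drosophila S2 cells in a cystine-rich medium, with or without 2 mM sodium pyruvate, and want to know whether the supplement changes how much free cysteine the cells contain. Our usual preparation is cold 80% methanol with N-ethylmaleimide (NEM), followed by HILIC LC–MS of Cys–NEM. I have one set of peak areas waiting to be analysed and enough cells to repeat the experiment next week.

Your two media differ in pyruvate, which binds cysteine reversibly as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC). As NEM consumes free cysteine, 2MTDC releases more. Your existing peaks therefore represent free plus bound cysteine and could conceal a decrease completely.

Next week, split each culture. Extract one portion as usual and the other in plain 80% methanol. In the plain extract, measure 1DC and 3GC, the irreversible conjugates that cysteine forms in living cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate. Both appear at [M+H]⁺ 194.0482, so identify them with standards made from labelled cysteine and each triose phosphate. Normalise to cell volume, divide each peak by its spiked standard, and compare with unsupplemented cells. Measure 2MTDC in an unspiked aliquot.

Lower conjugates with higher 2MTDC and undiminished Cys–NEM indicate sequestration, provided triose phosphates and conjugate export are unchanged.

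These are relative surrogates, supported by limited work in cancer cells. Before relying on them in insect cells, check that they are detectable, rise with medium cystine and fall when cystine is withheld.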